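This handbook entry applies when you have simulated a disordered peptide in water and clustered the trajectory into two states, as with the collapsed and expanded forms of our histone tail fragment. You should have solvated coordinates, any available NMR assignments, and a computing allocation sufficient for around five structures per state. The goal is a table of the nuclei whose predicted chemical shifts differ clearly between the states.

1. Take each state's representative and four nearest frames (within about 2 Å RMSD), so that each set describes one conformation.
2. Relax them with PM7 inside frozen water, which preserves their shape.
3. **Delete every water before calculating shifts.** Five arbitrary hydration shells add enough noise to bury most state differences. Omitting them lowers amide proton shifts, but shared errors subtract out.
4. Run UCBShift-X or PPM first, because they are cheap and usually rival DFT at separating states.
5. For fuller coverage, compute GIAO shieldings in COSMO (ε = 78.4), then apply δ = σ(reference) − σ + δ(reference).
6. Tabulate S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], where s is the within-state standard deviation. Include all nuclei, since atom type will not identify the responsive ones.
7. Keep those above 3.29, indicating under 10% overlap. Mark amides that switch between water and internal hydrogen bonds, whose errors may persist.
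8. Recalculate one fragment with waters and compare the scatter, because support for this practice is limited and other labs report mixed outcomes.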